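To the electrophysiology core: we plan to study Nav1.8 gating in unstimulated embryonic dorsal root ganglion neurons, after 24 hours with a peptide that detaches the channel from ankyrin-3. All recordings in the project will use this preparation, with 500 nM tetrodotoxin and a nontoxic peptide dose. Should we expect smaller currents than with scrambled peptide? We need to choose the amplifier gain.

Contamination by tetrodotoxin-sensitive channels is the usual concern, but your bath blocks them.

Your plan does resemble tests that miss an ability by leaving out its context. Dense gel, for example, supports few blood vessel networks alone, yet works around a brain organoid, to whose surface it delivers the cells. Similarly, this peptide lowers conductance in sensitized or injured neurons and looks inert at rest. Anyone judging its activity in uninjured cultures must stimulate cAMP signaling after pretreatment, just before recording.

That omission misleads only when a resting result is extended to other states. Your peptide's activity may well stay hidden, but you are asking about current size in the only state you will use. Expect no reduction. Record without stimulation as planned, and use your usual gain for both groups.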